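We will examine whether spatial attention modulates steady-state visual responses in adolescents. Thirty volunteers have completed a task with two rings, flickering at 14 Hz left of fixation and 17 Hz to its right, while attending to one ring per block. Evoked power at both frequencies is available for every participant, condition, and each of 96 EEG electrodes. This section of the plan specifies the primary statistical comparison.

We will compare attended with unattended power across all electrodes using a cluster-based permutation test. Attention effects can be ipsilateral despite a contralateral response peak, so choosing the strongest electrodes, even from pooled conditions, could miss them.

For each ring, neighbouring paired t-values with matching signs and p < .05 will be summed. Absolute sums will be judged against the largest from each of 2,000 random sign flips of participants' whole difference maps, correcting for two rings. How often effects are displaced is uncertain, so we will plot the difference alongside both conditions.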